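A measurement made on what a procedure releases is fair only if every group releases the same share. Take bacterial films, which are measured by staining them and reading the dye that washes into ethanol. Treated films may cling to more dye, possibly through denser attachment, and so hide a real increase. A second extraction with acetic acid exposes the remainder. The general danger is that a treatment changes recovery as well as amount.

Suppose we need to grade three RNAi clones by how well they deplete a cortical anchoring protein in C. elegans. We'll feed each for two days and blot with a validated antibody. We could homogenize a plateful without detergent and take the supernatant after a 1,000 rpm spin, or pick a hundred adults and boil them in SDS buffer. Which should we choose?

The first route reads only what is released. Its supernatant is our ethanol, and its pellet is the still-stained film. If the protein surviving knockdown is preferentially membrane-bound, it could sediment and make a mediocre clone look excellent. We can't know that direction beforehand, but between worm genotypes this same gentle spin can turn redistribution into an apparent twofold loss.

Choose boiling, which here lets us avoid the split altogether. Use 60 µl for the hundred adults and load about 25 worms' worth without clearing. If you also need cleared homogenates, treat them as fractions: restore each pellet to its supernatant's volume and blot equal volumes of both. Grade the clones on the uncleared signal.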